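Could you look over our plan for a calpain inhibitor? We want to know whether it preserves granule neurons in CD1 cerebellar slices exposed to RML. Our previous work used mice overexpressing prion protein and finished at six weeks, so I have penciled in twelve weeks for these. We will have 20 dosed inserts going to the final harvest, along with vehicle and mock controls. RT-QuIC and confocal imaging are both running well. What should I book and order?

Book at least 24 weeks and make day 168 your main comparison. In CD1 slices, RML can progress about as slowly as it does in the mouse. At twelve weeks, prion load will probably have just leveled off, with measurable neuron loss still about two months away. Even an excellent inhibitor would look like vehicle.

First, arrange collections on days 28, 56, 84, 112, 140 and 168, with the bulk of your slices reserved for days 140 and 168. Include mocks of the same age each time.

Second, increase the order. At 1 mL three times weekly, each insert needs 72 mL, so your 20 need 1.44 L of dosed medium. Add enough for earlier harvests, waste and a backup batch. Healthy slices can survive the whole period, but a weak preparation may not.

Third, use the infected vehicle slices to check your timing. Fit their log10 RT-QuIC seeding activity against time t with y = M/(1 + exp(−k(t − h))), where M is the maximum, k the rate constant and h the midpoint. Take h + ln(19)/k, the time to 95% of M, as the plateau, and tentatively expect damage nine to ten weeks later. Blot for protease-resistant prion protein too, since it may part ways with seeding activity late on.

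Fourth, image the granule layer and measure Rbfox3 and Syn1 area in confocal projections, averaging three fields for each slice. Do not wait for gliosis to tell you when to harvest, because it may appear late or not at all.

Finally, establish that infected vehicle slices have fallen below the mocks before assessing the inhibitor. No gap on day 84 or 112 is normal. No gap at the end means the test is inconclusive.

This timing rests on limited evidence and applies to this mouse, strain and tissue. Your intermediate harvests will help show whether a later run could safely be shorter.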